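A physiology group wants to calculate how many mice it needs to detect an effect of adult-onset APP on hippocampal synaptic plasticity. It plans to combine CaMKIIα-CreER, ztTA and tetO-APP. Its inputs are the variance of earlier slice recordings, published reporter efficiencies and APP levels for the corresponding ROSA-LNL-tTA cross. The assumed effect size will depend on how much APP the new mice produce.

Added APP requires excision, then tTA production, then responder activation. Schematically, fold APP = 1 + k × e × t × r, where k is maximal added output and the other factors are each step's conditional success rate. Any zero leaves fold APP at 1, which no sample size can rescue. Reporter efficiencies cannot supply these factors for another cross, and ztTA can be silent in this one. Plan around ROSA-LNL-tTA at two- to threefold instead. Because the evidence is limited, blot a few induced triples for human and total APP before calculating power.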